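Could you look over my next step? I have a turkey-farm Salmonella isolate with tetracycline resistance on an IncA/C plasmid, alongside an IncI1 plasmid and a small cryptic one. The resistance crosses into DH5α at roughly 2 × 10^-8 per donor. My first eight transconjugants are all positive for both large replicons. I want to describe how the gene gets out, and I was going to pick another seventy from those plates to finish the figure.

Divide those seventy among counterselectable DH5α, HB101 and a non-K-12 laboratory strain, mated in parallel with the same donor cultures. With transfer this rare, the recipient can decide which products you recover, even among recA⁻ strains, so extra DH5α colonies could miss whole routes. Findings vary between labs, so check by comparing replicon profiles across recipients.

Then transform each product into one plasmid-free host and mate again. A large frequency jump suggests a rare rearrangement followed by efficient conjugation, while no transfer suggests that the product needs a helper.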